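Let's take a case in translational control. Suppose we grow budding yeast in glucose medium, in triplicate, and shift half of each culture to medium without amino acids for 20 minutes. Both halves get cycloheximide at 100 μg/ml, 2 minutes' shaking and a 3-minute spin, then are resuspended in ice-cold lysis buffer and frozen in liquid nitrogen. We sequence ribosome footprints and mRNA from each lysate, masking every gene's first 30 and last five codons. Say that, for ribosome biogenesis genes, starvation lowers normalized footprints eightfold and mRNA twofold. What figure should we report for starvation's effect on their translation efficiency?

We should not report a figure from this experiment. The arithmetic gives a fourfold fall in translation efficiency, eight divided by two, but much or all of that could have been created during the harvest.

The ratio is meaningful only if footprints and mRNA describe the same moment. Our cells spend at least five minutes alive in cycloheximide, which stops ribosomes but leaves transcription running. Could the mRNA pool change enough in that time? For these genes, it could. Starvation lowers TORC1 activity and shuts down their transcription, and their short-lived messages fall steeply within 20 minutes. Cycloheximide then stops amino acids being consumed, allowing internal pools to recover and TORC1 to turn back on. A yeast gene takes roughly a minute or two to transcribe, so five minutes is enough to raise a depleted message severalfold. The new transcripts gain almost no footprints in the coding regions we count, because elongation is blocked.

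Giving both halves the drug does not cancel this. The fed cells already transcribe these genes near full rate, while the starved cells have plenty of room to rebound. Nor does masking help, since it removes ribosome pile-ups near the ends of genes and does nothing about extra mRNA. Triplicates would simply reproduce the bias.

Suppose starvation really lowered both mRNA and footprints eightfold, and mRNA then rebounded fourfold in the drug. We would get exactly our numbers with no change in translation efficiency at all.

We should therefore repeat the experiment without pretreatment, collecting cells by rapid filtration, freezing them immediately and adding cycloheximide only in the lysis buffer. A pretreated sample alongside would measure the distortion. Whatever change in the footprint-to-mRNA ratio remains in the untreated cells is the figure to report.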